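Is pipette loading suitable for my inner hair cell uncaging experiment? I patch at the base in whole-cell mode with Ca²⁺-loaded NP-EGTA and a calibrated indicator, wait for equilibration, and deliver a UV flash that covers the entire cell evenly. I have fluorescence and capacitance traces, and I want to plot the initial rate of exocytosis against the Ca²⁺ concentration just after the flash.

Yes, keep your whole-cell recordings. Pipette loading causes trouble when you time Ca²⁺ spreading from a local release site, because incoming cage probably forms a sink that slows and skews the spread. Those experiments call for intact, ester-loaded cells.

Your flash raises Ca²⁺ everywhere at once, so there is no journey along the cell to distort. You also measure the concentration reached and need electrical access for capacitance. Fit the initial capacitance rise after each flash and plot its rate against the calibrated Ca²⁺ level, as planned.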